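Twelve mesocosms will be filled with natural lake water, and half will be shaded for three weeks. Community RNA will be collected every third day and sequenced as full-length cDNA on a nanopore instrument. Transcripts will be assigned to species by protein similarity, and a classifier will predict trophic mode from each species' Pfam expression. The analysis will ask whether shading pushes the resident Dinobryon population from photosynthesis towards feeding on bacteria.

Species assignment and classification will be run separately with EukProt and PhyloDB, using identical settings, after checking that both cover Dinobryon. Even full-length transcripts drop out when the reference lacks a match, so one database could create or conceal a shading response across all replicates, at any sequencing depth. We will also sum each bin's expression by pathway, comparing photosynthesis and carbon fixation with digestion and other catabolism. A predicted response will be reported only if both databases yield it and the pathways fit. Confirmation will require measuring bacterial ingestion.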